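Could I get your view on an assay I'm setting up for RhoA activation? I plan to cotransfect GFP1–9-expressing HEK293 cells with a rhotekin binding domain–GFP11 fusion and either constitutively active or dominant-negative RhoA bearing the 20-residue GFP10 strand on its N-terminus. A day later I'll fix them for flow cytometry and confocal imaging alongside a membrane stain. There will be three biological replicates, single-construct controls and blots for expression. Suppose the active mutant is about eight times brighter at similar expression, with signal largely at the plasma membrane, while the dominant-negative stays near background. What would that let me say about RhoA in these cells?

The signal begins with tagged RhoA, which must be prenylated, reach a membrane and bind rhotekin. The tag could divert it at any of these steps, but lipid modification occurs at the C-terminal CAAX motif, and effector binding uses the switch regions. A short N-terminal strand leaves both available. Disruption severe enough to change the reading should leave the active mutant dim or mislocalised, so an eightfold, membrane-enriched signal argues against it.

Binding then brings strands 10 and 11 together for capture by GFP1–9. Unbound RhoA, including any held by RhoGDI, remains dark. Chance assembly could add fluorescence, but the similarly expressed dominant-negative shows that this contribution is small. Assembled GFP is essentially irreversible, so complexes accumulate and could move before fixation. This limits conclusions about timing and exact binding sites, but cannot readily create the difference between mutants. Fixation and cytometry should treat the same fluorophore alike in both samples.

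The result would show that the reporter distinguishes active from inactive RhoA, and that active RhoA engages the rhotekin domain, with the complexes accumulating mainly at the plasma membrane. Eightfold is the assay's accumulated contrast between overexpressed mutants, rather than a ratio of GTP loading or a measure of endogenous activity. Tagged wild-type RhoA with a stimulus would be the next test.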